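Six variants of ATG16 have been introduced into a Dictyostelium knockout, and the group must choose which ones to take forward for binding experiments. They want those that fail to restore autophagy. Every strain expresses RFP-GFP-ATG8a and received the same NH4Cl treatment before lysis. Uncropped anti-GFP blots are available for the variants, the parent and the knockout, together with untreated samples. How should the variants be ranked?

Rank them by the share of reporter converted to joined RFP-GFP, at about 54 kDa.

The reason follows from how the bands arise. The reporter comprises two fluorophores of roughly 27 kDa each plus ATG8a, totalling about 70 kDa. Autophagy delivers it to lysosomes, where NH4Cl slows digestion. Losing ATG8a leaves 27 + 27 = 54 kDa. Releasing GFP alone would also require separating the fluorophores, which need not happen detectably.

Let U be the background-subtracted signal at 70 kDa and C the signal at 54 kDa. Each species carries one GFP, so U + C approximates the total surviving reporter, and

Fraction cleaved = C / (C + U).

Putting an absent 27 kDa band in the numerator would give nearly zero for every strain, making functional and defective variants indistinguishable. Add that band to C only if it is present and depends on autophagy.

Because cleavage can vary between constructs, confirm that C also reacts with anti-RFP and falls in the knockout. Then select the variants whose fractions stay near the knockout's. The ranking is relative and gives no absolute degradation rates.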